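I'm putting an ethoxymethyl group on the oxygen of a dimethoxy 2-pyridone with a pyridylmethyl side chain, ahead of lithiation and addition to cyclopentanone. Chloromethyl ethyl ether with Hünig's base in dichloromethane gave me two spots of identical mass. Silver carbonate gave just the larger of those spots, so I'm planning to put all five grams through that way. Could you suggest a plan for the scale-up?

The smaller spot is probably the one you want. With this electrophile, both silver and dichloromethane can favour nitrogen, and the N-isomer may give no ketone adduct however convincing its anion colour. Take carbon spectra of both spots: the linking methylene of the protecting group falls around 91 ppm on oxygen, versus 71–78 on nitrogen. Then keep Hünig's base (2 equivalents) and the chloromethyl ether (3 equivalents, handled as a carcinogen), but switch to dry DMF for three hours, unheated. Roughly four-fifths O-ether is plausible. Generality is uncertain, so confirm by NMR before committing five grams.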